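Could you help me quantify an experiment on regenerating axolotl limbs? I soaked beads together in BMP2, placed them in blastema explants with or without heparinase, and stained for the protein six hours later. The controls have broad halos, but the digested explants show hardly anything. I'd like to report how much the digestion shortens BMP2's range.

Your only images come from six hours, when beads in digested tissue may already be depleted. BMP2 could have spread well and then faded. Repeat with parallel fixations at one, two and six hours. In unsaturated images, measure a thin band just inside each bead's rim, subtract blank-bead background, and compare groups. Compare halos only at times when the rims match. Dividing by the remaining bead signal is no reliable fix, because earlier release also built the halo. If you have only depleted beads, say that you cannot separate source from tissue.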